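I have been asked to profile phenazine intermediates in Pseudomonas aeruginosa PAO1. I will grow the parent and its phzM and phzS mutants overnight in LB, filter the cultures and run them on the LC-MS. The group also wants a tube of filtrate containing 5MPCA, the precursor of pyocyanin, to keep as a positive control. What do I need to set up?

Losing phzS can leave overnight LB supernatant with hardly any 5MPCA. That happens in one P. aeruginosa strain at least, so I can't assume my PAO1 mutant will supply the control. E. coli expressing phzA-G, phzM and a phzS frameshifted near its end does make the compound, which makes it my default. Labs disagree about these results, so I'll search both filtrates for m/z 239.0815, and count the mutant as a source only if it gives plenty. I'll request the E. coli strain today and freeze its filtrate once I've seen that ion.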